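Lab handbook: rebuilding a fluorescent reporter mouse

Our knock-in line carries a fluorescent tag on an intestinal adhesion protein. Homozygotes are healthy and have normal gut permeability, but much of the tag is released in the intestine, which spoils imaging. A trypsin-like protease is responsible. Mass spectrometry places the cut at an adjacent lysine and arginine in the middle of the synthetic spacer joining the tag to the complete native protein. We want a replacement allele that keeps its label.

1. **Replace both basic residues, using glycine or serine.** Trypsin-like enzymes can cut after either lysine or arginine, so leaving one in an exposed spacer leaves a possible target. The ordinary double replacement is right for this job.

2. **Confirm on the construct map that the edit touches only the spacer.** Double replacement becomes risky when the pair belongs to the native protein, where it may support structure or necessary processing. There it can yield a null-like animal despite normal expression, localization and dimerization. One would then start with glutamine at the mapped arginine alone and compare the animals with both substrate and protease knockouts. Our pair sits in an artificial connector, so no native residue or natural cleavage site is being removed.

3. **Keep the spacer's length and the tag's position.** The present mice tolerate this arrangement, and shortening the connector could crowd the protein. Inspect the rest of the spacer for other basic residues and replace those in the same round.

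4. **Try the construct in cultured cells.** Check fluorescence and delivery to junctions, then expose the old and new fusions to the protease. This catches a faulty design cheaply, and the old fusion shows that the enzyme was active.

5. **Make the line and sequence the edited locus.** An unintended insertion or deletion could disrupt the tag or the protein.

6. **Blot intestine from both reporter lines together.** Probe for the tag and divide the free-tag signal by the intact-fusion signal in each lane. Tissue can reveal cutting that culture misses. If a fragment persists, map its end before changing anything else.

7. **Complete the routine reporter checks and begin imaging.** Compare growth, gut histology and permeability with wild-type littermates, as for any tagged allele. This repair gives no reason to breed knockout comparison colonies.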